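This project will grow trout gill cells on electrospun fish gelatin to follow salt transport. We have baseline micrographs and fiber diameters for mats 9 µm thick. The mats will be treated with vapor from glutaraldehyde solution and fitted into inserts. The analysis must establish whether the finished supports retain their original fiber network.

Because humid vapor can fuse bare gelatin, we will spin it onto about 175 µm of polyvinylpyrrolidone (PVP) fibers and crosslink the layers together. The PVP appears to take up moisture, then supports clamping and dissolves on immersion.

Our primary outcome will be diameter change, from about 100 gelatin fibers measured before and after exposure. We will image both faces. Distinct, unthickened gelatin above a collapsed PVP film will count as success, since that film is expected. The benefit is unquantified and may differ for fish gelatin, so unbacked mats will receive identical treatment.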